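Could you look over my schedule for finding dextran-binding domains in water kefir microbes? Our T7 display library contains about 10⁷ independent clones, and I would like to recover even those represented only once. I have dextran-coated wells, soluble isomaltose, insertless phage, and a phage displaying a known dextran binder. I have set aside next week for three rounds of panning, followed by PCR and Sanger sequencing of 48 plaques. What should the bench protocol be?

Schedule eight rounds, and measure enrichment with your control phage. Net gain on glycan-coated wells can be only 10–15-fold per round, despite multivalent display. Three rounds would bring a clone from 10⁻⁷ to roughly one in 3,000–10,000, giving you less than a 2% chance of picking it.

1. Work out the rounds from n = log(target odds/starting odds)/log(E). Odds are f/(1−f) for clone fraction f, and E includes both selection and amplification. Your rarest clones need about six rounds to reach 10%, and eight leaves a margin.

2. Calibrate E, since the suggested range has thin support and may not hold for dextran. Mix your known binder into insertless phage at 10⁻³, 10⁻⁵, and 10⁻⁷, and follow each mixture by plaque PCR. After r rounds, E = (observed odds/starting odds)^(1/r). Revise the schedule accordingly.

3. Load about 3 × 10¹⁰ library phages, which provides 3,000 copies per clone. Bind overnight at 4°C the first time and for two hours at 37°C subsequently.

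4. Block the wells before each binding step, alternating 3% BSA and 5% skim milk every two rounds so that neither is a constant target.

5. After binding, wash six times with buffer containing Tween and three times without it.

6. Elute with isomaltose for one hour at 37°C. Try 100 mM and check that it releases your control. Titer a little, amplify the remainder, and keep a stock from every round.

7. Track repeated insert sizes and confirm them by sequencing. Titer alone is unreliable, and early samples without repeats are expected.

8. Purify the candidates and test them in a multivalent format, such as a glycan array. Some may not bind, and release by isomaltose does not establish specificity.

You may finish with just a few sequences, mostly from abundant kefir organisms. If you need more variety, deep-sequence the earlier stocks, because further panning will not restore outcompeted clones.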